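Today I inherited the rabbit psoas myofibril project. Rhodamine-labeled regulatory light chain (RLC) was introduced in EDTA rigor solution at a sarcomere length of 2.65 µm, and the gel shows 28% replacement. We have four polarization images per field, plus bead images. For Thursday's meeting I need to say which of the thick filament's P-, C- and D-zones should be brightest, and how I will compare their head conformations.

My prediction is the P-zone. With 1.1 µm thin filaments, overlap starts 2.65/2 − 1.1 ≈ 0.23 µm from the M-line, leaving most of that zone exposed. Betting on strained cross-bridges shedding RLC would favor C and D, but easy access seems to matter more. Troponin C should likewise favor the I-band.

Not every lab sees this, so I'll compare uniform and zone-specific label densities, blurring both models to match the beads. For conformation, I'll use the intensity-normalized order parameter P2 from the four polarizations, checking that zonal differences survive under both density models.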